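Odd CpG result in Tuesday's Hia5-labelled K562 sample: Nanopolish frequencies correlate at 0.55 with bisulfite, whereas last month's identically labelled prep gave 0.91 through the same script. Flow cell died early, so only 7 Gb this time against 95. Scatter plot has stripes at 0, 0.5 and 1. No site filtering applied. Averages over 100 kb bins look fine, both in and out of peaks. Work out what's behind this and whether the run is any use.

This is almost certainly sampling noise from low coverage, and the run is still useful for regional measurements. Seven gigabases gives about 2x coverage, against roughly 30x last month. A site with one read can only score 0 or 1, and two reads add 0.5, which explains your stripes. Nanopolish also discards ambiguous calls, lowering the depth further. The normal 100 kb averages, both in and out of peaks, argue against a substantial Hia5 effect.

To confirm it:

1. Downsample last month's reads to 7 Gb and run the same script. You should get the same stripes and a correlation near 0.55.
2. Plot correlation against calls per site for both runs. They should roughly coincide at matched depth, although few of Tuesday's sites will reach ten calls.
3. Only if Tuesday's run is clearly worse at matched depth, compare read quality and log-likelihood ratios, since the failing flow cell may have produced noisier signal.

Keep the data for large bins, profiles averaged across many peaks, and individual molecules, weighting averages by call count. It won't support single-CpG frequencies or allele comparisons at individual loci. For those, sequence leftover library or DNA on a fresh flow cell and merge to reach 20x to 30x. There is no reason to repeat the labelling. Add a depth report and a ten-call minimum to the script for future site-level comparisons.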